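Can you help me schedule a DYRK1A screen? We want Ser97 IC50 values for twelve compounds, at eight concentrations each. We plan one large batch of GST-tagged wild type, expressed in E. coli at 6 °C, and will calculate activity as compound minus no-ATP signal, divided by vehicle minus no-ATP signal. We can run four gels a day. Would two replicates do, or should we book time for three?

Your replicate count depends on the gap between the two controls, and that gap depends on a suppressed reaction starting up on demand. Suppression is seldom selective. If it also prevents something the reaction needs beforehand, the started and unstarted samples read alike.

That probably explains why wild-type DYRK1A grown in the cold gains no p-Ser97 with ATP. The site appears to rely on earlier activation-loop tyrosine phosphorylation, which low temperature may also prevent. Your denominator would be close to zero, so the curves would be fitted to noise, however often you repeated them.

Put a cloning step at the head of the schedule. Make Y319E or Y319D, which start low and do respond when expressed at about 6 °C. Spend no time on acidic Tyr321 mutants, because they aggregate. Allow 24 hours for induction with 1 mM IPTG at 6 °C, followed by a cold purification without phosphatase.

Then reserve a pilot day for mutant and wild type, each with and without 100 µM ATP for two hours at 37 °C, in replicate. Only the mutant should gain p-Ser97. Provisionally book three independent runs, and settle the number once you have seen how that gain compares with its scatter.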